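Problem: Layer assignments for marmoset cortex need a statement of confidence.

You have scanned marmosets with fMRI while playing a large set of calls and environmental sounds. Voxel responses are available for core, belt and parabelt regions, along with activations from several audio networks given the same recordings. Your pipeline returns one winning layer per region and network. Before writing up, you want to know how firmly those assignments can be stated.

Most people first bootstrap the animals and trust any layer that keeps winning. This tests sampling noise but cannot expose dependence on the metric. Regression reweights units and can ignore features the brain lacks, while representational similarity analysis (RSA) counts those features against a layer. Each can replicate almost perfectly while choosing different layers. Neither is established as correct, so use both.

1. Fit cross-validated ridge models from each layer's time-averaged activations to each voxel. Divide the squared held-out correlation by the product of the measured and predicted responses' reliabilities. Take the median best layer per region and animal.
2. For RSA, calculate one minus the Pearson correlation between patterns for all sound pairs, in each layer and each animal's region. Select the layer with the highest Spearman correlation to the region, and score it on held-out sounds. Estimate a ceiling by correlating each animal's dissimilarities with the others' average.
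3. Keep networks that outpredict a spectrotemporal filterbank. Convert winners to (index − 1)/(number of layers − 1), and average over animals.
4. Make the decisive comparison. Correlate depths between metrics across all network-region pairs, then within each metric between independent halves of the animals. Low within-metric agreement indicates noise. High within-metric agreement with much lower between-metric agreement indicates metric dependence, which extra animals are unlikely to cure.
5. Under each metric, test regional depth differences with paired signed-rank tests across networks. Confirm that the ordering vanishes when weights are permuted within layers.
6. Plot core against non-primary depth in adjacent panels, one per metric, with a point per network.

Name a layer outright only where the metrics agree, and otherwise label it with its metric. Your main claim may be just a regional ordering. Evidence for the disagreement is limited to human fMRI with one sound set, so let step 4 establish its size in marmosets. RSA cannot check single voxels, and even full agreement does not establish shared computation.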